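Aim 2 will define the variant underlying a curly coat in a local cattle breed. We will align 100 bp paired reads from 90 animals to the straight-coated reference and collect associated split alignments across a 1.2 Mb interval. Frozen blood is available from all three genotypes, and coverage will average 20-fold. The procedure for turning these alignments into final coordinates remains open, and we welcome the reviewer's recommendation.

My recommendation follows from the mismatch between the animals being studied and the genome used to interpret them. Wherever samples carry sequence that a reference omits, some of their reads may be attached to a brief repeat elsewhere. They all stop matching at one base, and they all come from carriers, which makes them look just like evidence of a real junction.

If the curly haplotype contains such a segment, Aim 2 could yield one cluster at its true position and another hundreds of kilobases away. A caller that connects them would inflate a local event into a large rearrangement and implicate the wrong genes.

Many clusters are real breakpoints, but neither sharpness nor association proves it. The proposal should commit to listing all sites in the interval, including mate and supplementary positions, and sequencing a long-range amplicon across each with long reads. Use blood from the two homozygous classes, because in heterozygotes the shorter allele can outcompete the longer and make an altered site seem normal. Build a consensus, correct it with the short reads, and splice it into the reference, adjusting the junctions until carrier reads cross unclipped. Then remap the 90 animals. The criterion for completing the aim should be that all clusters vanish, including distant ones, while straight-coated noncarriers show a deletion of any added segment.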